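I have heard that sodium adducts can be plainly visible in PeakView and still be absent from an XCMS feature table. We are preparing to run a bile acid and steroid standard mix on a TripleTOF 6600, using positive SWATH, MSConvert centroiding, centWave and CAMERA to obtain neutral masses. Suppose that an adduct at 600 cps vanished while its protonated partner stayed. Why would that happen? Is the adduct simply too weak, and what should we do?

The step mainly responsible is centWave's prefilter, which by default demands three scans above an intensity of 100 from each trace. In standard mixes on your instrument, it removes nearly all sodium adducts and most companion ions overall, while protonated ions largely survive. CAMERA is then left without a mass for half the compounds or more.

Why the adducts fall short of that threshold is less certain. Low abundance is a likely explanation, but it hasn't been demonstrated. Conversion may instead put intensities on a different scale, so 600 cps in PeakView does not guarantee that a trace clears 100 in the converted file.

The remedy works without resolving that question. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`, and expect some nine in ten standards to have a companion. Ease the `groupCorr` cutoff as well, so that shape differences split fewer pairs. Check that the adducts you see in PeakView now share a group with their protonated ions, and run the mix with the prefilter off.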